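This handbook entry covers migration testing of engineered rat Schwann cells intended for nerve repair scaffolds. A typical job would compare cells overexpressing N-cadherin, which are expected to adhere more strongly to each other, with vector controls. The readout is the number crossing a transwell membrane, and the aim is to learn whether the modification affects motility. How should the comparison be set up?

Run a sparse, short assay alongside the dense overnight one. These protocols give opposite answers for L1CAM-overexpressing C4-2 prostate cancer cells, which makes reversal a risk worth checking in stickier Schwann cells.

1. Pilot both lines for an early endpoint with countable migration, since almost empty membranes give unstable ratios.
2. Load 24-well, 8 µm inserts with 2 × 10⁴ cells for that time and 2 × 10⁵ for 16 hours. Change both settings, because the known reversal involves both.
3. Divide test by control counts within each protocol, so that each comparison shares its conditions.
4. If the ratios differ, repeat both densities for equal times and look for clumps before swabbing. A remaining shift shows that density matters. If it vanishes, test duration by comparing early and late counts at one density.
5. Track single cells before claiming altered individual motility, since quicker attachment can raise early counts.
6. Report the common direction when the protocols agree. Otherwise, give both ratios and state that the effect depends on assay conditions.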